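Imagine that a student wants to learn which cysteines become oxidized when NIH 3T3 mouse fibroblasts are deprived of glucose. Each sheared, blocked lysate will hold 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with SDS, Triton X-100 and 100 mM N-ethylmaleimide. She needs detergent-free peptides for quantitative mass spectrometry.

**Should she neutralize the lysate before SP3 cleanup on carboxylate magnetic beads?**

No, that adds a needless step. Mouse cell protein binds efficiently from this buffer, even with 100 mM N-ethylmaleimide.

**How should she capture the protein?**

She should add 40 µl of beads at 50 µg/µl directly, mix in 400 µl of absolute ethanol, separate on a magnet and wash twice with 80% ethanol.

**When should the pH change?**

Trypsin needs mild alkalinity, so she should bind at pH 6.0 and then resuspend the washed beads in 50 mM HEPES, pH 7.7.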